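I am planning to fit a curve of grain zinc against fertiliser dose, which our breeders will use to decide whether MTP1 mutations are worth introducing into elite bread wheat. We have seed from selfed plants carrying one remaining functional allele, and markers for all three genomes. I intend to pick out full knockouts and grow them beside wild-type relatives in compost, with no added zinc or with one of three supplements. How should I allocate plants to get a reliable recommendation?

Change the baseline before allocating anything. Unsupplemented compost already holds enough zinc to make full knockouts male- and female-sterile, because their nodes no longer keep the surplus from the flowers. Expect empty ears in all four treatments, however many replicates you use. Soil with half the zinc gives tall plants but still no selfed grain.

1. Genotype early, allowing at least 30 seeds for each knockout required, as they can be far rarer than one in four. Keep plants with one working allele in compost as fertile reserves.

2. Wash the experimental seedlings' roots entirely free of compost. A transplanted plug would bring its zinc along. Set knockouts and controls in equal volumes of sand and perlite.

3. Make the baseline feed with 0.005 µM ZnSO₄. Add 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, buffered with 2.5 mM MES at pH 5.8. Apply it three times weekly to maturity.

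4. Pilot rising zinc doses from that baseline. The fertility threshold is unknown. The rescue itself rests on a few chemically induced mutants of one cultivar, with medium and zinc changed together, so confirm it in your material.

5. Test pollen with iodine just before anthesis. Black pollen indicates rescue, whereas starchless pollen in anthers of 2–2.5 mm suggests toxicity. Do not rely on Alexander stain alone.

6. Where fertility is poor, assay anthers before adjusting anything. Roughly 90 mg/kg zinc is normal for compost-grown controls, and values approaching three times that point to overload.

7. Concentrate your replicates on doses that permit grain.

Include partial mutants retaining only A-genome function or one B allele, grown in compost with and without supplements. They can approach double the control grain zinc, but only with added zinc. Give the breeders seed set alongside concentration, since a line that is sterile in ordinary soil is useless to farmers.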